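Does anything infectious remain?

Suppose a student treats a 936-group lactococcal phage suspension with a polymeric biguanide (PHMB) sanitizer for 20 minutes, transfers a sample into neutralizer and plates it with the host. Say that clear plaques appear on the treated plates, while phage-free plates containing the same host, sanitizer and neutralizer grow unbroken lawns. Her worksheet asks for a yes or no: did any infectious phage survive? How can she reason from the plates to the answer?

A plaque begins when a phage infects a cell in the lawn. The cell releases progeny, these infect neighboring cells, and repeated rounds clear a visible spot. The answer follows from working backward along that chain.

1. Start with what else could clear the lawn. Sanitizer carried onto the plate might inhibit the bacteria, or the host culture or reagents might contain phage. The phage-free plates contain those same ingredients and show no clearing, so the plaques trace to the treated suspension.

2. Relate plaques to phages. Each plaque needs at least one infectious phage to start it. If P is the number of plaques and N is the number of infectious phages plated, then N ≥ P.

3. Apply the observation. There are plaques on the treated plates, so P ≥ 1, and therefore N ≥ 1.

4. Relate the plate to the tube. The plated material was withdrawn after 20 minutes of treatment, so the tube still held infectious phage at that time.

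5. Match the conclusion to the question. PHMB makes trouble when plaque counts are used to say how much phage was inactivated. Titers of these phages can swing between contact times and dilutions, and a log reduction from one plate can then mislead. That calculation needs P to track N in the same proportion in treated and untreated samples. The worksheet asks only whether N is greater than zero, which requires nothing beyond the inequality in step 2.

The inequality holds however many survivors go uncounted. If several phages shared a plaque, or if residual sanitizer prevented some plaques from forming, each visible plaque would still have needed a survivor.

The ordinary reading of the plates is therefore correct, and the student has all the evidence she needs. She should answer yes: infectious phage survived this dose for 20 minutes.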